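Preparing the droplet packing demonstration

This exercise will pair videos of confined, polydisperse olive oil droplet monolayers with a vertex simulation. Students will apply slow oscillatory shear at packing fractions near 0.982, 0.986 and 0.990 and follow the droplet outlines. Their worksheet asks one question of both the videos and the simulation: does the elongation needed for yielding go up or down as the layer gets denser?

The neighbor-exchange cutoff needs fitting when a model of such layers must reproduce numerical yield elongations, because the classical setting misses those values. This worksheet asks only for the direction of change. The classical setting captures that, so the standard procedure applies.

1. Measure the packing fraction φ and the number of droplets per unit area ρ in each video. The samples must be ordered by their actual packing, which can differ from what was intended.
2. Track the droplets under quasistatic flow. The layer should have time to relax as it is sheared, so that speed doesn't confuse the comparison.
3. Calculate how much of the shear goes into changing droplet shapes, and plot this reversible fraction against elongation along the shear direction. Read the elongation at 0.5, which gives every sample the same definition of yield.
4. Check that the curve, combined with the measured velocities, reproduces the observed shapes. This confirms that the analysis is working.
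5. Set the simulation to exchange neighbors at a junction center distance of ℓ = 2√((1−φ)/ρ). This is Princen's rule, under which the water-filled junctions just touch.
6. Confirm that ℓ√ρ is below 0.3, since simulations begin to fail there. The three planned packings give about 0.27, 0.24 and 0.20. Remake any sample that falls much below 0.98.
7. Simulate each packing with the same size distribution and shear protocol, and extract yield as in step 3. Use several starting arrangements so that one unusual packing can't determine the order.
8. Rank the yield elongations separately for the videos and the simulations. Expect both to increase with packing. A numerical gap between the two sets does not alter the answer.

Keep the prefactor at 2, and have students report the direction of the trend.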